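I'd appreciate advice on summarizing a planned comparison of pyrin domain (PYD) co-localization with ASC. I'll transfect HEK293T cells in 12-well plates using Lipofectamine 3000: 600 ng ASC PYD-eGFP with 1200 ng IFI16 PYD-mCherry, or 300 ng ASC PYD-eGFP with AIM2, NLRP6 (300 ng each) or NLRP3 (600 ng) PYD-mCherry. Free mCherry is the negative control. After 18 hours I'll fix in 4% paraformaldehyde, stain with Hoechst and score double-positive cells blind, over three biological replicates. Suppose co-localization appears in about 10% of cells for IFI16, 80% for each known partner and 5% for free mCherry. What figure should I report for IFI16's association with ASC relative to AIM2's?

IFI16 gets four times as much plasmid as AIM2, with twice as much ASC. Higher expression should, if anything, encourage co-localization, so it is an unlikely explanation for a low score. Self-assembly is also unlikely to hide a real partnership, since AIM2 PYD recruits ASC precisely by forming filaments, and scoring only double-positive cells ensures that both proteins are present.

Report that IFI16 co-localized with ASC about one-eighth as often as AIM2 did (10% versus 80%). After subtracting the free mCherry background, that becomes 5/75, or roughly 7% of AIM2's frequency. Show all three replicates and the plasmid amounts, and describe the association as weak and close to background.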